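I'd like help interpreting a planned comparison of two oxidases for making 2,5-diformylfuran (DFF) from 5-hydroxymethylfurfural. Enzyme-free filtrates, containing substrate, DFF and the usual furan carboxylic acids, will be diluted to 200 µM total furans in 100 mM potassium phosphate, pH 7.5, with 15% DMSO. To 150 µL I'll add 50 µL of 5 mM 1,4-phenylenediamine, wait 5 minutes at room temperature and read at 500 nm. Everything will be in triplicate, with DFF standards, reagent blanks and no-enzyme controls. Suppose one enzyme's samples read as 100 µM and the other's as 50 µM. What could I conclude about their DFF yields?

Let's draw what makes the colour. DFF has two aldehydes, so condensation with the diamine builds an extended conjugated imine that absorbs in the visible.

Could the other furans mimic that? Furandicarboxylic acid and hydroxymethylfurancarboxylic acid have no aldehyde and remain unreactive carboxylates at pH 7.5. Formylfurancarboxylic acid and the substrate can form single imines, but those shorter chromophores should absorb mainly well below 500 nm. For a true 50 µM sample to read as 100, all the remaining 150 µM would need a third of DFF's response, which is unlikely. Masking is also unlikely, because the well contains 1.25 mM diamine against 150 µM furans, and about 75 mM phosphate holds the pH.

We should also consider the oxidases' hydrogen peroxide, which passes through the filter, is absent from no-enzyme controls and can oxidise the diamine to coloured products. But we expect roughly a few hundred micromolar at most, and without a peroxidase or metal catalyst that reaction is slow. Five minutes in enzyme-free filtrate should add little colour.

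So we can take the readings as about 100 and 50 µM DFF in the diluted samples, provided the standards are expressed on the same basis. Against 200 µM total furans, that gives yields of about 50% and 25%, so the first enzyme delivers twice as much DFF under these conditions. The readings don't tell us whether the second converts less substrate or oxidises more of its DFF onward.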